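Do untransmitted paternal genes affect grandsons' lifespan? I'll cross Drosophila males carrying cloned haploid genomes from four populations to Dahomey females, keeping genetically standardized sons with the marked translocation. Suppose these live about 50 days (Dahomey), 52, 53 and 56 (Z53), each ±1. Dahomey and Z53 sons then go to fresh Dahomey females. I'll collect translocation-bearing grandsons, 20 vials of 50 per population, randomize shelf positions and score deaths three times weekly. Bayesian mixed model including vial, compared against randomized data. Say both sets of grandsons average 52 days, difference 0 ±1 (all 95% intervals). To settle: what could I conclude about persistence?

Let's draw the three generations and ask first whether there was anything to pass on. If we had picked two populations whose sons lived equally long, matching grandsons would tell us little. But we picked the extremes, 50 and 56 days, so the difference is 6 days with a combined interval of roughly ±1.4. Because the sons are genetically standardized, we have a clear paternal effect to follow.

Next we ask whether inherited DNA could cancel that effect in the grandsons. We keep translocation-bearing sons, which excludes the cloned haplotype, then cross both groups to the same Dahomey stock and select the same marker. Any remaining genetic difference would have to oppose the paternal effect almost exactly, and nothing here suggests that. The translocation may affect lifespan, but both groups carry it.

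Could we be missing a diluted effect? With vial variation already in the model, our interval runs from −1 to +1 day. Full persistence would give about 6 days and half persistence about 3, both well outside it. Only a remnant of roughly a sixth of the original effect, or less, fits comfortably.

So we can conclude that untransmitted paternal genes affect sons' lifespan, but that the Dahomey–Z53 difference does not detectably persist to grandsons through the male line under these conditions. It either disappears or shrinks to about a day or less after one further generation. That is an informative negative result for these two populations and this trait.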